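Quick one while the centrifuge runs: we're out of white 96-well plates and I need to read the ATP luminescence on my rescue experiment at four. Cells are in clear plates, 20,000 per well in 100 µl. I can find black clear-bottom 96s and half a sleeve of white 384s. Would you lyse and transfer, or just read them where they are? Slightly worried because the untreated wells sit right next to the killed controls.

I'd lyse and transfer to the white 384s. In clear plates, light from the untreated wells will inflate your killed controls.

Assuming a CellTiter-Glo type reagent, give the plate 30 minutes at room temperature, add 100 µl per well, shake for two minutes and leave for ten. Transfer 40 to 50 µl in duplicate, leaving an empty well between samples and putting the killed controls and medium-only blanks away from the bright wells. Spin briefly to clear bubbles and read at 0.25 to 1 second per well.

Check now that the reader is set up for 384s. If it isn't, transfer 150 µl to the black 96s and read from the top. You'll lose signal, but 20,000 cells should give plenty.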